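Empty agar plates might suggest that a bacterial library contains no oxidant-tolerant mutants. But a dose copied from broth can be about tenfold too high, probably because cells in liquid destroy the chemical together, while isolated cells face a continual supply.

Similarly, a ranking of start codons, the signals that begin protein synthesis, can reshuffle between genes, probably through RNA folding and nearby alternative starts. Both mistakes treat a measurement made in one context as a fixed property.

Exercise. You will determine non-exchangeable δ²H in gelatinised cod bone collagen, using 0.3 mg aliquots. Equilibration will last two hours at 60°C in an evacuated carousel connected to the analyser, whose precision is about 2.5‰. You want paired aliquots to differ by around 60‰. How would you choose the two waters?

Solution. Spacing depends on the exchangeable fraction, which, like a dose or a codon's strength, depends on context. Here the "broth" is offline equilibration, the source of most published values of 17–25%, possibly inflated by re-adsorbed water. Assuming 20% suggests waters 300‰ apart, which could yield only 18‰ and a poorly determined fraction.

Codon errors run both ways, so the direction here has to be learned by measurement. This online protocol gives about 6%, roughly 5–10%. Choose waters about 1050‰ apart, anticipating 60–65‰. Because reports from other laboratories are mixed, confirm this on your first few pairs. Then calculate every sample's fraction as f = aliquot difference/(α × water difference), stating the fractionation factor α.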